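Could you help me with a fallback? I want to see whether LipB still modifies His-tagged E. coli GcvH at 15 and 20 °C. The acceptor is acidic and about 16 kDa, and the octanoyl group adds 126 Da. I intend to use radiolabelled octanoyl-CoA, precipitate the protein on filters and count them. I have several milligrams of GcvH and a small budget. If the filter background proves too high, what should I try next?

Your plan uses a label to reveal a change that looks too slight to see in the protein itself. With a small acidic protein, I wouldn't make that judgement from mass. These proteins pick up detergent inefficiently, and where they end up in a gel bears only a loose relation to what they weigh. A minor chemical change may or may not be visible, and only running it tells you.

In your case, treating a gain of under 1% as undetectable would send you towards more washes, more isotope or paid analyses, all for something a protein stain can show.

Try unlabelled donor and a plain 12% SDS gel. Octanoylated GcvH separates from the apo form there, and it runs lower, even though it is heavier. The reason hasn't been pinned down. Make a reference with 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA for two hours at 30 °C, and check that mixing this endpoint with apo protein gives two bands. Then sample your cold reactions directly into SDS loading buffer, to 1× final, and run them with apo and no-enzyme controls. A lower band that grows with time is the product you are looking for.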